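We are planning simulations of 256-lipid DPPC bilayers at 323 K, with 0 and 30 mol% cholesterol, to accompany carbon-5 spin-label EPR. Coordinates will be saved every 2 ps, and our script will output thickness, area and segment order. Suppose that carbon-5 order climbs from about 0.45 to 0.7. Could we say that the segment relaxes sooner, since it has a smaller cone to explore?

Best answer. You would be drawing a conclusion about time from an average that contains no timing. Shuffle the frames of any recording and the spread of orientations stays identical. To turn that spread into a duration you must assume a rate of movement, and the treatment may have changed that too.

Your argument silently holds the wobbling diffusion coefficient constant. It would have you announce a correlation time shorter by roughly 40%, when there may be no shortening at all.

Simulated fluid DPPC can gain this much upper-chain order from cholesterol while the segment's effective time stays almost level. In cone language, slower diffusion offsets the narrower range, although that is a description and the molecular cause is unknown. Your EPR cannot supply the missing time either, since the nitroxide can slow about twofold in the same bilayer. Results differ among labs, so test this in your own runs.

Add the second-rank time correlation function to your script. Use the cross product of the two C–H bonds at sn-2 carbon 5, because a single bond follows a different motion and can suggest a speed-up. Make sure the curve levels off, then fit two exponentials and a constant. For each composition, report S from the square root of that constant and, separately, the amplitude-weighted mean decay time.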